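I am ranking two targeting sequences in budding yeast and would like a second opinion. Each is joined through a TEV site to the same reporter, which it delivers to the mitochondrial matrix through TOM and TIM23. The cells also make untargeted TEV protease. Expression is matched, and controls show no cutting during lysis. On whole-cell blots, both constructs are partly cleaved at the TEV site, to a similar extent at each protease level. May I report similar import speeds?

Yes. Such blots mislead when protease can accompany its substrate into an organelle and cut there, as probably happens in peroxisomes, which admit folded complexes. One then has to locate the severed fragment. Your reporter, however, passes through TOM and TIM23, so it must unfold and leave any bound protease behind. Import therefore ends its exposure to TEV.

Quantify the bands as usual, using cleaved fraction = k_cut/(k_cut + k_import), where the constants describe cutting and import. Compare replicates at a shared protease level, and report similar speeds within your measurement error.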